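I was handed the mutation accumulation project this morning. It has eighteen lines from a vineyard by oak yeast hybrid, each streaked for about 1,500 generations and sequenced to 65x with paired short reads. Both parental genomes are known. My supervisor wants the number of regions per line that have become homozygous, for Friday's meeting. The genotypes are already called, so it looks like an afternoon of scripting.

I need to decide what deserves counting. Even with good coverage and careful alignment, adjacent SNPs can share bad reads, so two or three homozygous calls might mean nothing. I'll count runs with at least ten SNPs before merging and label the rest unconfirmed, accepting that I'll miss some real conversions. Friday's numbers will be provisional, since ten is only lightly tested. To calibrate it, I'll sequence complete tetrads from several of these lines and find the smallest SNP count at and above which every tested tract segregates 4:0.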